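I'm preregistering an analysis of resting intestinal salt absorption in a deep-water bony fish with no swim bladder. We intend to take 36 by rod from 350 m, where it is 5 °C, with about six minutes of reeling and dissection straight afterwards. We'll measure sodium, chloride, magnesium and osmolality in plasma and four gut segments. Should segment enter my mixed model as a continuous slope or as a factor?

Best answer: Before choosing, notice that every observation follows the same forced trip to the surface. If obtaining a specimen disturbs one end more than the other, the effect of position is confounded with the effect of collection. No coding of position can separate them.

In your case, pulling the fish upward probably drives seawater into the anterior intestine. A few minutes can apparently suffice, and no swim bladder is needed. Sodium, chloride and osmolality rise there while magnesium is diluted. Either model could return a highly significant decline in salt, which you would call absorption although it might be absent at rest.

Your model needs a second group. Put most of the fish straight into aerated seawater at 5 °C, and dissect perhaps ten on deck as a capture-affected comparison. Spread the later sampling between about nine days and seven weeks to check for a plateau, because nobody knows the minimum. Allow at least four days without food or handling, and record gut contents in both groups, since feeding will differ too.

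Then preregister group, segment as a factor, and their interaction, with a random intercept for fish. Intrusion should produce a group difference that is largest anteriorly. Specify that the resting profile will be estimated from the recovered fish alone.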